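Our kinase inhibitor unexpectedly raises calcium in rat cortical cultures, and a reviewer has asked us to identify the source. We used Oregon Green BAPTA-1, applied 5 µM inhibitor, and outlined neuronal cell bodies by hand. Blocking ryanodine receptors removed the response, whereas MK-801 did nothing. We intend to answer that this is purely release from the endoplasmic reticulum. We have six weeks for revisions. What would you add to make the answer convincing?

Most people would first outline more cell bodies or add another store inhibitor. Either could strengthen the case that the somatic rise needs stores, but neither supports the word "purely." Substantial NMDA receptor influx can go unseen at the soma, probably because it enters dendrites, and any inhibitor read there shares that blind spot.

Build the revision around calcium entry itself. Expose cultures to ⁴⁵Ca together with your compound for ten minutes, rinse in ice-cold calcium-free buffer with 2 mM EGTA, lyse, and count. Whole-well fluorescence is too insensitive and prone to drift to provide more than support.

Cross vehicle and several concentrations around 5 µM with four treatments: no blocker, MK-801, store blockers, and the combination. One concentration is risky because uptake can reveal receptor involvement at lower doses than somata do. Begin with 0.5 µM MK-801 and show that it stops a glutamate response. Ryanodine is not always sufficient, so try it at 200 µM with 2.5 µM bastadin 12.

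Repeat that design under the microscope with neurites in focus. Define somata, neurites, and all cellular area from morphology images by fixed rules, keeping the dim neurites separate from the bright somata. Require an NMDA response from every mask. Report background-subtracted (F − F₀)/F₀, where F₀ is that mask's baseline, at roughly one and five minutes, since an early reading can understate block.

For each assay separately, use fractional block = 1 − (compound with blocker − blocker alone)/(compound − vehicle). This matters because MK-801 can lower basal uptake and store blockers can raise it. Do not pool the assays into source percentages.

Should MK-801 block evoked uptake, tell the reviewer that NMDA receptors participate, perhaps indirectly. Should that uptake withstand store blockade, add that it probably does not depend on release. Evidence for this mismatch is limited, so let your own counts and neurite traces show whether it applies to cortical cells.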